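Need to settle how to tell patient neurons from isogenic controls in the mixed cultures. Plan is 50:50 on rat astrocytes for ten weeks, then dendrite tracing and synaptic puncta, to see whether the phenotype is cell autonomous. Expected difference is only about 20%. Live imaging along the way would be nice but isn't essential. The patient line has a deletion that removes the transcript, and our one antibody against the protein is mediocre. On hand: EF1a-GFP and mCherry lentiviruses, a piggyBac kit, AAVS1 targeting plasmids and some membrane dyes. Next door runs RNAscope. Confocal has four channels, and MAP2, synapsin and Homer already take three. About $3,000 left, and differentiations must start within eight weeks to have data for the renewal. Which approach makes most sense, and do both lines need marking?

I'd use your GFP lentivirus in reciprocal mixes, marking only one line per well. Both lines get a turn, because labeling effects could rival a 20% difference, but you only need your one spare channel.

1. Transduce each line as progenitors, aiming for over 90% labeling at the lowest effective dose, or sort them. Wash well and wait several days before mixing to prevent viral carryover.
2. Plate GFP patient with unlabeled control, and the reverse. Include labeled plus unlabeled cultures of each genotype alone at the same density. A cell-autonomous phenotype should persist regardless of neighbors.
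3. Compare only GFP-positive neurons across wells, since a negative cell could be the other genotype or a silenced one. GFP also allows live imaging.
4. Analyze blind across at least three differentiations, preferably four, treating differentiation as the replicate.

If green dendrites overlap too much in an early pilot, dilute labeled cells to 5 to 10% with their unlabeled counterparts, keeping genotypes 50:50. Anti-GFP staining helps if EF1a dims by week ten.

PiggyBac CAG-GFP pools are the fallback if transduction is poor, and take three to four weeks. Validated AAVS1 clones would strain your deadline, membrane dyes won't last, and both the antibody and RNAscope identify patient cells by absent signal. Spend the money on the extra differentiation.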